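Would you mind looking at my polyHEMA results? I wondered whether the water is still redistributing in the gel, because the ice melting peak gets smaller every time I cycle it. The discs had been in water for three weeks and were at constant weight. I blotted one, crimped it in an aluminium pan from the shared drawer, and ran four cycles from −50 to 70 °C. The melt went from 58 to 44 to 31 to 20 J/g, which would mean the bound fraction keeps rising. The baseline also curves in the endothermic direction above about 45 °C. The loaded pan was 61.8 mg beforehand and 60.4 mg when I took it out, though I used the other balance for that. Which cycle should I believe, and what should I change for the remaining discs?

Your pan is almost certainly leaking, so the shrinking peak reflects water loss. The endothermic curvature above 45 °C is evaporation, and 1.4 mg is far more than two working analytical balances should disagree by. The shared pan was probably a standard crimped type, which isn't vapour tight.

Only the first melt, 58 J/g, is usable, because it came before the first trip to 70 °C. Treat it as provisional, since some water may have escaped while the pan waited.

To confirm, reweigh the pan on the original balance. You can also multiply the 38 J/g decline by your sample mass and divide by 334 J/g. For a 10 mg disc, that gives 1.1 mg of water, with a little more lost after the final melt.

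For the remaining discs, I would make these changes:

- Use hermetic pans with matching lids and the correct press die, keeping the rim dry. Test one containing a few microlitres of water first.
- Blot consistently and seal immediately, using 5 to 10 mg lying flat.
- Cool to −50 °C, hold for 10 minutes and heat at 5 °C/min to only 20 °C, since the melt needs nothing hotter.
- Weigh before and after on the same balance, and reject pans losing more than about 1% of their water.
- Pierce the lids afterwards and dry at 105 °C to constant mass, so each disc has its own total water content. Subtract the freezable water to get the nonfreezing fraction.

Run three discs and cycle one four times. I would expect its areas to agree within a few percent, although the first peak may differ in shape as the disc settles. If they still drift at constant pan mass, redistribution becomes worth testing by resting the sealed pan overnight and seeing whether the original peak returns. If you can't get aluminium pans to seal, use stainless steel ones with O-rings.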